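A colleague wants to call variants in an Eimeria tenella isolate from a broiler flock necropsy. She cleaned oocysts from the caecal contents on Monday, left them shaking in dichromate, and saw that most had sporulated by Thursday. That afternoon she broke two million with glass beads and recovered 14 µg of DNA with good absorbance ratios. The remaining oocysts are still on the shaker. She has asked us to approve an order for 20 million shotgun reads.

Keep the remaining oocysts agitated in 2% potassium dichromate at about 21°C until five weeks after harvest, and sequence DNA extracted then. Thursday's extract could give almost no parasite reads.

Two million sporulated oocysts hold only about 1 µg, so most of her DNA is probably from chicken and bacteria, which absorbance ratios cannot reveal. That DNA seems to survive cleaning but decay in storage. Waiting can raise nuclear coverage tens of times over fresh material, with most of the gain arriving well after sporulation. Organellar reads are no reason to hurry, since they remain a small share of parasite DNA.

She should not freeze the suspension, as that should halt the decay. At five weeks, she should wash out the dichromate, preferably bleach, and break the oocysts with 0.5 mm glass beads, starting with three 30-second bursts. A shallow pilot of the new extract can then size the order.

The evidence for this timing is narrow. She can check it by running qPCR on weekly aliquots and proceeding when parasite nuclear copies per nanogram level off.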